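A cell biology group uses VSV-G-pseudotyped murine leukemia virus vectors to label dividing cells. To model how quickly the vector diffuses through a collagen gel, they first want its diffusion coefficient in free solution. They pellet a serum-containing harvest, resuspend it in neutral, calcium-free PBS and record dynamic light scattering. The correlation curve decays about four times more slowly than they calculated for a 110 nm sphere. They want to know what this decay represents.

The decay rate is Γ = Dq², where q is the scattering vector and D = kT/(3πηd). At fixed temperature T and viscosity η, fourfold slower decay implies a diameter d near 440 nm. That describes whatever moves as one unit, which need not be one virion.

Each population contributes in proportion to its number times its scattering per object, so bright clusters can dominate. VSV-G lentiviral vectors form clusters this large when serum protein is scarce, and pelleting removes serum. Whether this retroviral vector does so needs testing.

Define R = I(large peak)/I(free-particle peak). If protein shortage causes clustering, raising serum per virion must move intensity from numerator to denominator. Therefore, titrate serum up to 10% at several vector dilutions, below pH 7.4, with fixed optics and matching blanks.

Serum also adds directly to the denominator, so a falling R is insufficient. Confirm that serum-treated vector keeps its signal through a 0.2 µm filter, and that anti-VSV-G beads remove the original large peak. If so, the slow decay describes clusters and cannot supply the single-virion coefficient.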